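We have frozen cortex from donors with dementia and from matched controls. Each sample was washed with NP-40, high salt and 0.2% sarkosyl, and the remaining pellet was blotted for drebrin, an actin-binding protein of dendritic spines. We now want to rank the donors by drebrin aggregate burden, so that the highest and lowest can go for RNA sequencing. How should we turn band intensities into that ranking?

Start from what sediments. These washes spare actin filaments, so signal = F + A, where F is filament-bound drebrin and A is recovered aggregate. Between donors, Δsignal = ΔF + ΔA. If F dominates, halving it roughly halves the band even while A rises, so your ranking could run backwards.

Isolating A requires driving F towards zero. Re-extract more harshly, using Triton, dense sucrose, overnight salt with DNase, and 0.5% sarkosyl. Confirm that actin becomes undetectable while a known aggregate survives, then choose donors from those pellets.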